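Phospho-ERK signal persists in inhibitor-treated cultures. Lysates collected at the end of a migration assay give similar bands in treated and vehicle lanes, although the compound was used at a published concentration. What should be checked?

The likeliest explanation is that ERK was inhibited early and rebounded before harvest. Blocking this pathway relieves negative feedback, so phospho-ERK can recover within hours.

The quickest test is to collect lysates at 1, 6 and 24 hours under the assay's serum and density conditions, with matched vehicle and 100 nM trametinib as a positive control. Include 0.1, 1 and 10 times the published dose at 1 hour.

1. Early suppression followed by recovery indicates rebound or compound decay. Replenish the drug midway, shorten the assay or switch to trametinib, which is less prone to rebound.
2. No early suppression of the compound's direct target, with trametinib working, suggests a bad stock or insufficient dose. Make fresh stock, titrate it and pretreat for an hour. In transwells, add drug to both chambers.
3. The readout may not suit the compound. ERK inhibitors such as ulixertinib can maintain or raise phospho-ERK, so blot phospho-RSK instead. RAF inhibitors can activate ERK in BRAF wild-type cells, and serum can bypass an inhibited receptor. A working FAK inhibitor can lower phospho-ERK, leave it unchanged or even raise it, depending on the system, so judge it by FAK pY397 and check ERK's direction in your time course.
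4. Signal surviving even trametinib points to handling or detection. Drug-free washes and trypsinisation can reactivate ERK within minutes, so lyse directly on ice with phosphatase inhibitors, and confirm that the bands align with total ERK.

Until suppression is shown across the assay window, the migration result cannot establish whether ERK is required.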